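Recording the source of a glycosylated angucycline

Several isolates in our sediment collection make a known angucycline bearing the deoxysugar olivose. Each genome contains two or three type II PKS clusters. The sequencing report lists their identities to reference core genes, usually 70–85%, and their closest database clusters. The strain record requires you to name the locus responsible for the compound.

1. Use those identities only for shortlisting, because they mainly track ancestry. The producer may trail on every core gene and have no angucycline hit.
2. Find the olivose pathway and glycosyltransferase by genome-wide tblastn, because decorations can distinguish candidates.
3. Provisionally credit the whole molecule to the cluster holding these and a complete minimal PKS, even if it ranks last. It needs no backbone from a better match.
4. Verify by ketosynthase knockout and complementation, because this rule has limited support and a mixed record across laboratories.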